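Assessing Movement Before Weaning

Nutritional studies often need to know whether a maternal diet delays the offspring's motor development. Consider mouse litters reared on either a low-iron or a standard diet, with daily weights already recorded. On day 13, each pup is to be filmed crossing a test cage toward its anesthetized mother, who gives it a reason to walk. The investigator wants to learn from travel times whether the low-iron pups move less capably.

Travel time reflects motor ability only if the pup sets off. A washed cage with all-new bedding seems a sound control, yet most mouse pups of this age may freeze in it, probably because the surroundings are unfamiliar. The mother's scent alone is not enough to prevent this, and a frightened pup can be mistaken for a weak one.

The remedy is to make the entire floor smell of home. Blend 30 cc of the litter's own soiled bedding into 100 cc of clean corncob and distribute it uniformly. Keep the mother and waiting pups warm, and film each pup for five minutes. Between pups, clean and dry the cage and renew the blend. Score immobility separately from travel time, and retain pups that never arrive as censored observations.

These proportions have worked in practice but have not been shown to be the best. Confirm beforehand that most pups on the standard diet reach the mother. Check afresh for other ages, strains or species, since rat pups can be tested in longer sessions without soiled bedding.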